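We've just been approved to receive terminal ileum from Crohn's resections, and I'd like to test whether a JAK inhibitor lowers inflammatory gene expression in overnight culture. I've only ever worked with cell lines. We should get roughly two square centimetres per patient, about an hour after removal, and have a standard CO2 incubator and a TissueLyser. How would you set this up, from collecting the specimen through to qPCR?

I'd culture small mucosal explants, comparing drug and vehicle within each patient. Ask pathology for fresh, inflamed but non-ulcerated tissue, and make sure theatre staff know to keep it out of formalin. Transport it in cold RPMI with antibiotics, record the patient's medication, and work at containment level 2.

Wash gently three times, snip the mucosa off the underlying layers, and cut 3 mm pieces with a biopsy punch. Expect around 12 to 15. Put two straight into RNAlater and one into formalin as baselines. Randomise the rest to three or four per condition, because inflammation is patchy.

Place each piece villi up on an insert, barely covered with RPMI containing 10% FBS, penicillin/streptomycin, 50 µg/ml gentamicin and amphotericin B. Deeply submerged tissue becomes hypoxic. Compare 0.1 and 1 µM tofacitinib with vehicle, all at 0.1% DMSO, for 16 to 18 hours at 37°C in 5% CO2. Use the first specimen or two as pilots, checking histology and shortening to six hours if the epithelium deteriorates. If inflammatory expression fades in vehicle, add 10 ng/ml IFN-gamma an hour after the drug.

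At harvest, spin the medium and an insert rinse, freeze the supernatant for ELISA, and keep the pellet, since villi shed overnight can carry a response that the remaining tissue lacks. This may not hold for human mucosa, so extract the pellet separately in your pilots, and pool it with its explant later only if they respond alike or little is shed. Homogenise in 600 µl RLT with beta-mercaptoethanol and a 5 mm steel bead, twice for two minutes at 25 Hz. Purify on RNeasy columns with DNase, check integrity, and reverse transcribe 250 to 500 ng.

Measure CXCL9, CXCL10, SOCS3 and IRF1 as JAK-dependent readouts, plus IL6, IL1B and TNF, which may respond less. Normalise to two references, such as RPLP0 and PPIA, after checking their stability, and include VIL1 to track epithelial loss. Average the explants for each condition and run paired statistics on delta Cq values, with patients as your n. Six to ten is a reasonable starting target.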